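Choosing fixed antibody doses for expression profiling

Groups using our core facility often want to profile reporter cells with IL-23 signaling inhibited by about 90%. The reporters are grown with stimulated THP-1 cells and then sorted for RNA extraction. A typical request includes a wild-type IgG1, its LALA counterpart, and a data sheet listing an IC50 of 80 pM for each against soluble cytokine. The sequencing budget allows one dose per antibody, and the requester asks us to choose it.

The usual approach is to multiply the listed IC50 by nine, but that IC50 comes from an easier assay. Cytokine secreted for hours beside its target cells appears harder to block than cytokine premixed with antibody. Wild-type IgG1 makes up the difference by anchoring to producer CD64, while LALA cannot. At 720 pM, LALA might block only half the signal, and the underdosing could be mistaken for an Fc-specific expression signature.

1. **Measure premixed baselines in conditioned medium.** The data sheet may use a different readout.
2. **Revise the expected IC50s.** Keep the wild type near 80 pM, because anchoring only compensates. Put LALA near 800 pM, allowing 400-1,600 pM. This correction matters most to the dose.
3. **Prepare twelve threefold dilutions from 160 nM.** Starting 100-fold above the highest estimate should reveal full inhibition.
4. **Prime THP-1 cells overnight with 10 ng/mL IFNγ and verify CD64.** Without Fc receptors, the wild type should lose its advantage.
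5. **Combine 250,000 producers with 20,000 reporters per well in 96-well plates.** Add antibody with 8 µg/mL R848 so that it is present when secretion begins.
6. **Read at the antibody-free peak, around 16 hours.** This gives the widest signal window.
7. **Fit four-parameter curves and confirm both plateaus.** Average log IC50s across runs, and record both baseline shifts and the between-antibody ratio to show which potency changed.
8. **Calculate IC90 = IC50 × 9^(1/h), where h is the Hill slope's magnitude.** With h = 1, budget about 0.7 nM wild type and 7 nM LALA. Substitute measured values before sequencing, because these planning factors have little evidence behind them.
9. **Check the cause.** Fc swaps test Fc dependence, cytokine transcripts reveal altered production, and CD64 blockade tests anchoring. Repeat the titration if human serum is introduced, since its IgG competes for CD64.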